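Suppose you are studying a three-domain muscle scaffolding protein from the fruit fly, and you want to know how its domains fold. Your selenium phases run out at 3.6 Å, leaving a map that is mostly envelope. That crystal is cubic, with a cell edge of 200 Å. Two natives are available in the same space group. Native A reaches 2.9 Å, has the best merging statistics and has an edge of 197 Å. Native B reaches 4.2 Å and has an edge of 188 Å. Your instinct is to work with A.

Your instinct is right, and the cell edges tell you why.

The best-diffracting crystal can be a poor first partner for cross-crystal averaging when it owes its resolution to heavy shrinkage. Losing around 6% of the edge can go with domain movements, and then a crude mask and a single operator superimpose density that does not match. You would begin instead with a closer crystal, even a weaker one.

Here, though, A differs from the phased crystal by just 3 Å in 200, or 1.5%. It is both the closest partner and the best measured, so you have nothing to trade off. A difference of that size can still contribute useful phase information. The crystal that shrank by 6% is B, and you can leave it aside.

Go straight ahead with A. Improve the experimental map by density modification, mask around the tentative helices and check that the indexing agrees. Give DMMULTI the amplitudes and sigmas, refine a near-identity operator and extend the phases gradually. Build as the connectivity allows, following Rfree as usual.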